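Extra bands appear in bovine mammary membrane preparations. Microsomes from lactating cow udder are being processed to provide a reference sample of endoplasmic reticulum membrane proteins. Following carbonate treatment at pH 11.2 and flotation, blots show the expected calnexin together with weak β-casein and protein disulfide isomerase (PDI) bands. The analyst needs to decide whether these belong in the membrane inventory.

Suspect incomplete extraction. Carbonate can leave floating luminal residue in casein-rich organelles, even with added saponin, DTT and KCl. Start again, dissociating the micelles with 25 mM HEPES-KOH pH 7.4, 20 mM EDTA, 150 mM NaCl, 5 mM DTT and 0.3% Tween 20, plus 0.1% saponin to open the vesicles. Allow 30 minutes at 4°C with protease inhibitors before pelleting, washing and refloating. List a casein only if it still accompanies calnexin once essentially all PDI is released. This remedy has only qualitative support from rat, so compare both treatments on your bovine material.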